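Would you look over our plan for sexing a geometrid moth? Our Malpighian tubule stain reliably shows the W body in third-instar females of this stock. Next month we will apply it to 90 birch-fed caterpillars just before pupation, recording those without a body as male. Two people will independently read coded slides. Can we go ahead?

Reader bias would be the common concern, and independent reading of coded slides deals with it. However, you are taking a test established at one point in development and trusting its negatives at another. Growth can change how a marker looks, and two careful observers will agree on an absence even when it is misleading.

If your W body becomes inconspicuous with age, females will inflate the male count. I can't say that it does, since even close relatives differ. But in the tortricid *Lobesia botrana*, a body that is obvious in third instars is tiny or missing in the large nuclei of fifth instars, and broken up in adults.

Until you have checked, a late negative is undetermined, regardless of stain quality. First dissect some caterpillars at the intended age, sex them by their gonads, and give your readers the coded tubule slides. Go ahead if known females consistently show a body across many nuclei and males don't. If not, use the gonads throughout or return to third instars.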